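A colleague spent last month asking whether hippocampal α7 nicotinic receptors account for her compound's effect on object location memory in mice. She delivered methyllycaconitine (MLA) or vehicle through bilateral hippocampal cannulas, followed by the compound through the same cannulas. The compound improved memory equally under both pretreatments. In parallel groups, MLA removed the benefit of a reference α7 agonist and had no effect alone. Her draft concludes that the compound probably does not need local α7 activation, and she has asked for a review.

A hasty verdict of "inconclusive because MLA barely reaches the brain" would discard a sound result. That objection arises when MLA is injected systemically to block central receptors. Even 10 mg/kg may then occupy only about one mouse brain α7 receptor in six, and one should choose a blocker by measured occupancy, such as NS-6740, which can occupy nearly all of them. Evidence for that shortfall is limited and varies among laboratories, so anyone dosing systemically should check it with a brain binding assay.

Here, MLA went directly into the hippocampus and never had to cross the blood-brain barrier. She can keep her antagonist, and the review can follow the ordinary course.

1. Confirm cannula placement histologically on both sides, applying the same exclusion rules to every group without knowledge of the scores.

2. Check that infusion volumes and timing were matched, so that the antagonist covered the tissue exposed to each agonist. Confirm that the compound was used at a low, reliably effective dose, since a large excess can overcome a competitive antagonist.

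3. Compare total exploration across groups to make sure that differences in activity do not explain the location preference.

4. Present the controls beside the main result. MLA alone left performance unchanged, and its blockade of the reference agonist shows that it worked at this site on her schedule.

5. Estimate the compound's benefit with and without MLA, treating each mouse as one observation. Report the difference between those benefits with a confidence interval, and check that the interval excludes a meaningful loss of effect.

If these routine checks pass, her conclusion stands. She can write: "Intrahippocampal MLA blocked the reference agonist but did not attenuate the compound's effect, arguing against a requirement for α7 activation at the infusion site."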